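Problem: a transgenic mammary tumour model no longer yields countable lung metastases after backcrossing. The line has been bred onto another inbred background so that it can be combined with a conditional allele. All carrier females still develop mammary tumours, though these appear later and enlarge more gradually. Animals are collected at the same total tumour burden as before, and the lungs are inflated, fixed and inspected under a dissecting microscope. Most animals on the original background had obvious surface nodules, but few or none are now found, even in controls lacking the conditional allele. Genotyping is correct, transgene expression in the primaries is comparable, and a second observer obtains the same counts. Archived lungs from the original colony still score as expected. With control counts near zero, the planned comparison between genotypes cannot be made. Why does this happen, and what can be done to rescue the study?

The new background most likely carries modifiers that suppress metastasis, as is well documented when MMTV-PyMT moves from FVB/N to C57BL/6.

First, step-section the lungs already collected, every 100 to 200 µm, and score lesion number and area blind. Deposits may simply be too small to see on the surface, in which case histology rescues the comparison.

If they are truly scarce, backcross the conditional allele and any Cre driver onto the original background, which takes about five marker-assisted generations. An F1 cross may partly restore metastasis, but needs piloting, and both parents must carry the conditional allele to produce homozygotes.

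For a quicker route, transplant tumours of each genotype orthotopically into compatible hosts, resect them and allow longer for outgrowth. Tail vein injection is the fallback, although it tests only colonisation.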